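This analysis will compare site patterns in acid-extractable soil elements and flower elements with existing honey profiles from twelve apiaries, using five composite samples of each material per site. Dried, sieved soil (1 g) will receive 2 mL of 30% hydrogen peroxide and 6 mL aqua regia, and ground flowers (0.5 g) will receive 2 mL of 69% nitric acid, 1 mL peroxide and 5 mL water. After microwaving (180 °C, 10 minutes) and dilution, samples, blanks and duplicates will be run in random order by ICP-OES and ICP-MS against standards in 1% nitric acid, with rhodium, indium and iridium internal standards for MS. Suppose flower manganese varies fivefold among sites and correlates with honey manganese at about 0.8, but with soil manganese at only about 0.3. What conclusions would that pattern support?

Your digests contain more acid and dissolved material than the 1% nitric acid standards, so their manganese response could differ, particularly by ICP-OES, where no internal standard is listed. A constant proportional bias would leave the correlations unchanged, however, even if it differed among soil, flowers and honey. Only a bias that varies among sites matters. After dilution, I would roughly expect such variation to be a few percent to perhaps 20%, far short of a fivefold range. Aqua regia leaves some silicate-bound manganese behind, but dissolves the oxides well and suits your stated acid-extractable measure.

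Soil dust on flowers could also add manganese. To create this spread it would have to supply much of the manganese at the high sites, and it would not readily explain the agreement with separately measured honey. It is an unlikely driver, and unusually high flower aluminium or iron would reveal it.

The more relevant limit is that acid-extractable manganese differs from what roots can take up. Availability depends strongly on pH and drainage, and plant species differ in accumulation. These effects can easily produce severalfold differences on soils of similar manganese content, so a weak soil correlation needs no analytical explanation.

The pattern would support the conclusion that honey manganese tracks local flower manganese, consistent with transfer through nectar and pollen, while acid-extractable soil manganese is a poor predictor of flower levels at these sites. The correlations correspond to about 64% and 9% shared variance. With twelve sites, their rough 95% intervals are 0.4 to 0.94 and −0.3 to 0.75, so the flower and honey link is reasonably supported, while the soil link remains loosely constrained. You could not conclude that soil is irrelevant or that direct transfer is proven. Soil pH, exchangeable manganese and the species in each flower composite would best explain the site differences.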